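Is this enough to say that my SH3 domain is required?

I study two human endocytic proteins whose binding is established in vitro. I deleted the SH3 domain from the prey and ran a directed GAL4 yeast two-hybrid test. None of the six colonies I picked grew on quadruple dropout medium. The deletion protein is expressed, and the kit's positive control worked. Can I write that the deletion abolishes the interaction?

Not yet. Zero of six is compatible with up to 39% of colonies responding, and authentic interactions sometimes register in only around 5–20%. The evidence for that is limited, so check your intact prey too. For intact prey, deletion and both empty-vector controls, patch 100 colonies apiece onto reporter and plasmid-selection plates. Keep them separate, because mixing hides the frequency. Count reporter-positive patches over viable ones. Even a small minority indicates interaction if it exceeds background again after retransformation. If the intact prey responds and the deletion gives 0/100, write "not detected", with an upper limit of roughly 3%.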